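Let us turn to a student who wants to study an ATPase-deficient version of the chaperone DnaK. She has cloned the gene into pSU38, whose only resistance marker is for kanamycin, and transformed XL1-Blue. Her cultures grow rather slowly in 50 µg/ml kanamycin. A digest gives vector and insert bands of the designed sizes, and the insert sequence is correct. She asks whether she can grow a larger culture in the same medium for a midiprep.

She can, although I hope the combination of a pSU vector, a mutant ATPase and XL1-Blue made you pause. That host carries IS10. When a burdensome plasmid depends on the Tn9-derived cat gene, chloramphenicol can enrich copies with IS10 lodged just upstream of cat, probably because it boosts resistance. You then find a normal insert in a backbone 1.3 kb too long. For those plasmids, we would select at about 10 µg/ml from the beginning.

Now look at her marker. She is selecting with kanamycin. Her plasmid has no cat gene and her medium has no chloramphenicol, so that particular selection cannot operate. Nothing in the chloramphenicol advice justifies cutting her kanamycin dose.

So she does the ordinary thing. She freezes the verified clone, inoculates from a fresh colony into 50 µg/ml kanamycin, and harvests without needless subculturing. Because any troublesome insert can suffer deletions, she digests the midiprep and runs it beside her original DNA. If the patterns agree, she gets on with her experiment.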